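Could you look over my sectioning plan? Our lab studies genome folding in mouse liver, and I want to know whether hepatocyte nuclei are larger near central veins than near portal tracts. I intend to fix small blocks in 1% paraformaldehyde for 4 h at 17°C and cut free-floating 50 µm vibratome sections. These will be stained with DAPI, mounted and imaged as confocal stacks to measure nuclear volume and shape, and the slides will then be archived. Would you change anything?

Your sections end up under a microscope, and the measurement depends on having entire nuclei in the stack. That settles the thickness.

Liver fixed this way does cause trouble when floating sections are taken into Hi-C, because restriction digestion is poor above about 10 µm. For that purpose you would cut at 8–10 µm. Your plan has no restriction step, however, and cutting so thin would slice through most nuclei, leaving you to measure the volumes of fragments.

Keep the full 4 h fixation, since liver fixed for under 3 h is too soft to section well, and quench with glycine. Cut in ice-cold PBS, stain, and mount with a spacer so that the coverslip does not squash the tissue. Collect stacks around central veins and portal tracts with the same voxel size. Measure only nuclei whose upper and lower boundaries both lie inside the tissue, leaving out those opened by the blade.

Go ahead and cut at 50 µm as you planned.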